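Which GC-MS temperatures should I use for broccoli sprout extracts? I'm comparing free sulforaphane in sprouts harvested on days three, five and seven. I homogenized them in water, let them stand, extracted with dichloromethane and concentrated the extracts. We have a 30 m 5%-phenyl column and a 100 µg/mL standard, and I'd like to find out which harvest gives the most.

People usually cool the inlet and transfer line, then ramp straight to 280 °C, which leaves sulforaphane free to decompose in the column. Instead, park the oven at 150 °C until it elutes. A 225 °C inlet with 20:1 split degrades under 1%, and a 290 °C transfer line is fine.

Follow m/z 113 (the product, 3-butenyl isothiocyanate) across your standard's whole chromatogram. Its normal early peak won't reveal column breakdown, which forms a broad hump just ahead of sulforaphane. The evidence is only qualitative, so overlay ramped and held runs to judge your own column.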